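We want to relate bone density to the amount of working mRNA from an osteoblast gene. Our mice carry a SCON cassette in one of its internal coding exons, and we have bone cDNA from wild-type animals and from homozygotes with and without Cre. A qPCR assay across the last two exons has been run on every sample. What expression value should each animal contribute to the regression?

Write the split exon as A, cassette, B. The cassette's donor can reach the next native exon, discarding B. Therefore, distant signal = B-containing RNA + skipped RNA, a sum that can look normal.

To isolate the first term, assay B's junction with the next exon and regress on 100 × 2^(−ΔΔCt), relative to wild type. After Cre, even that term may include stop-containing remnants.

At affected loci, skipping is partial before Cre and essentially complete afterwards. Alleles differ and prevalence is unknown, so compare both assays yourself. Skipped RNA could remain functional if in frame, so choose sites where losing B shifts the frame.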